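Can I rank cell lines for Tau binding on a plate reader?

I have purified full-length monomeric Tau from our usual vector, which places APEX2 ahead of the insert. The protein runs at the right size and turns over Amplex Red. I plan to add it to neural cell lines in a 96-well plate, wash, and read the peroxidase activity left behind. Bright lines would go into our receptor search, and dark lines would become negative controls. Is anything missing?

You could end up calling a line negative when it binds Tau perfectly well. APEX2 is about 27 kDa, and on Tau's N-terminus it can abolish detectable cell binding. That end looks harmless because it is disordered and far from the heparin-binding repeats, but the enzyme apparently covers a membrane-binding region there. Neither your gel nor your activity test would reveal this.

**Move APEX2 to the C-terminus, and compare the two versions before ranking anything.** Don't count on extra protein or a flexible linker to fix the present one.

1. Purify Tau-APEX2 and free APEX2 to go with your APEX2-Tau.
2. Measure activity per mole for each preparation, so that a weak enzyme cannot pass for a weak binder.
3. On one convenient neuroblastoma line, titrate all three at equal molarities spanning 200 nM. Incubate for 30 minutes at 4 °C in serum-free medium, then wash cold.
4. Read the plate, subtract the substrate blank, and divide each reading by that preparation's specific activity.
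5. From these corrected values, calculate net binding = fusion signal − free enzyme signal at every dose.
6. Screen with the fusion whose net binding climbs with dose. One flat curve suggests tag interference. If both are flat, check untagged Tau by immunoblot before blaming the cells.

For the receptor search, label with the working fusion, biotin-phenol and peroxide, and look for enrichment over free APEX2. Confirm hits by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and uptake after knockdown. Test heparin competition too, since dependence on heparan sulfate varies among cells.

The evidence for the orientation effect covers only APEX2, full-length monomer and one cell line, and masking has not been shown directly. Your pilot plate will tell you whether the effect holds in your system.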